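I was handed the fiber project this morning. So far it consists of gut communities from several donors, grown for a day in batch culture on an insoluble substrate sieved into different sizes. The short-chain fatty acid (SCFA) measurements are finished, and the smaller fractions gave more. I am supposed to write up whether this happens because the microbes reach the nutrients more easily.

I need to know what particles do when they offer no food. Inert ones can lift SCFA modestly, finer ones more, even after 24 hours in 5% glucose. I'll run the same donors with washed beads in matching sizes at several masses, including zero. All those tubes get identical glucose, since starved cultures would conceal the effect. If fine beads beat coarse ones within donors, at surface areas resembling my substrate's, access probably explains only part of my result. Labs disagree about this effect, so I must measure it myself.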